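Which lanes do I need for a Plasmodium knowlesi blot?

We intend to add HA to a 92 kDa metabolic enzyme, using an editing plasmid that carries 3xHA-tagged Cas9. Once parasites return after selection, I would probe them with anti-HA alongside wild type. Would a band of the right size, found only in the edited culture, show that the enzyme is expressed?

No, because your antibody also detects Cas9, which wild type lacks. In P. falciparum, pDC2-type Cas9-3xHA can stay expressed after selection and gives bands around 168 and 95 kDa. The smaller band's size isn't established in P. knowlesi, so you cannot exclude it by position.

Add a P. knowlesi line expressing the same Cas9 and no other HA-tagged protein. Image the entire blot and make sure this lane shows full-length Cas9. Call a band your enzyme only if neither this line nor wild type has it.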